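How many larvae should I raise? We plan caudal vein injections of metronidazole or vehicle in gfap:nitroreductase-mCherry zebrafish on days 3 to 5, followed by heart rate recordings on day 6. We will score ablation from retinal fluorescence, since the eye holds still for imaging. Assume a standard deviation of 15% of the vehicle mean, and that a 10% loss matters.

Before counting fish, notice that one site is reporting for another that lies earlier on the delivery path. A dose thins out as it travels, so a distant reporter can miss a strong effect near the entrance. Your retinas could look normal, and you would discard a successful cardiac ablation as a failure.

This route can deplete heart cells without detectably affecting retinal cells with the same transgene, probably because the heart gets the bolus before dilution. The drug's ability to enter the eye doesn't ensure a lethal dose there.

Score ablation in the heart itself, where about eight larvae per group is a reasonable start, and make the retina your off-target control. Showing that it is spared takes about 16 × (15/10)² = 36 per group. Raise enough for that, and check that the retinal confidence interval excludes a 10% loss.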